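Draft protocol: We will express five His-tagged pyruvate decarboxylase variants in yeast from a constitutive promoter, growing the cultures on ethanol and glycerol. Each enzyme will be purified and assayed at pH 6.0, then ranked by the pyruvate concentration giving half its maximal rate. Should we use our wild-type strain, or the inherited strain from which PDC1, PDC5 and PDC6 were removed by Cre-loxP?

Comments: Weak variants might fail to support growth on glucose, but these cultures will not be fed glucose.

A subtler issue is reliance on a much-handled stock, whose unlisted features can show up as experimental results. The yeast vector pESC-LEU, for example, carries an overlooked transfer RNA gene that reportedly hinders incorporation of a cross-linking amino acid, so protein contacts can be missed. Your deletion strain could similarly harbour a defect that caps growth and makes unequal enzymes look alike.

That error requires growth to be the score. You are measuring a property of purified protein, which a growth ceiling cannot change, whereas native subunits from wild-type cells could contaminate your preparations.

1. Use the inherited deletion strain as it is.
2. Harvest and purify all five variants identically.
3. Measure initial rates across a pyruvate series, and rank the fitted half-saturation values.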